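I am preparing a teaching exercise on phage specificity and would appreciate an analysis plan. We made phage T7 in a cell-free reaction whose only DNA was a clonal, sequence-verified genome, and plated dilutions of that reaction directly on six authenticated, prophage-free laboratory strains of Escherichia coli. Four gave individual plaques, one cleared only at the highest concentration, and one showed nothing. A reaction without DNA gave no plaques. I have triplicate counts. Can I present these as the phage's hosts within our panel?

Counts like these arise when an infectious particle multiplies in a cell and its progeny spread through the surrounding lawn. A plaque does not reveal which phage made it. That matters for environmental isolates, where two unrelated phages can remain together after repeated plaque purification and appear to be one phage with a wider range.

Your particles were made from a single verified genome and went straight onto the plates. There was no environmental companion to carry over and no propagation culture to contribute another phage. You can attribute the plaques to T7 and use the ordinary analysis, without further sequencing or microscopy.

1. For each strain, choose plates with well-separated plaques, ideally about 30 to 300, so that neither overlap nor small counts dominate the error.

2. Divide each count by the volume plated in milliliters and by the dilution, expressed as a fraction. This gives plaque-forming units per milliliter.

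3. Choose your usual T7 host as the reference. Divide each strain's titer by the reference titer to obtain its efficiency of plating, and show the variation among replicates.

4. Score the four strains with individual plaques as hosts, noting any differences in plaque size or clarity.

5. Record the fifth strain as showing clearing at high concentration without demonstrated plaque formation. A heavy dose can kill cells without sustained replication, so clearing alone does not establish a productive host.

6. Record the sixth as below detection. Calculate that limit from the titer that one plaque would have represented on the least diluted plate.

In the handout, state how the phage was made and give the medium, temperature and incubation time. You can then say that T7 formed plaques on four of the six strains under those conditions.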